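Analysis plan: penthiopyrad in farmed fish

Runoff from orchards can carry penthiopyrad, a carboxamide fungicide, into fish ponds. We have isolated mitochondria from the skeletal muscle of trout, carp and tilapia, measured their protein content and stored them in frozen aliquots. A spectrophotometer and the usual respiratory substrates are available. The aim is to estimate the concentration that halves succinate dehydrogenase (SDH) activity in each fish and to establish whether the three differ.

The primary endpoint will be the IC50 for succinate:cytochrome c reductase, measured without added quinone. Penthiopyrad occupies the quinone site, so the decylubiquinone in the customary dye assay would compete with it and inflate IC50s, perhaps unequally among fish.

Preparations will be diluted to similar uninhibited SDH activity, which equal protein does not guarantee. Reactions will contain 20 mM phosphate (pH 7.5), 0.1 mM EDTA, 0.5 mM cyanide, 3 µM rotenone and constant DMSO. We will preincubate with 10 mM succinate, then fungicide, start with 50 µM oxidized cytochrome c and record at 550 nm.

After subtracting the rate in 10 mM malonate, we will fit v/v0 = 1/(1 + ([I]/IC50)^h), with vehicle rate v0 and slope h.

Each titration will be repeated on 20 mM glycerol-3-phosphate, which bypasses SDH but shares endogenous quinone and complex III. Inhibition will be assigned to SDH only where this IC50 is much higher, typically over tenfold. Estimates will be reported as specific to these assay conditions.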